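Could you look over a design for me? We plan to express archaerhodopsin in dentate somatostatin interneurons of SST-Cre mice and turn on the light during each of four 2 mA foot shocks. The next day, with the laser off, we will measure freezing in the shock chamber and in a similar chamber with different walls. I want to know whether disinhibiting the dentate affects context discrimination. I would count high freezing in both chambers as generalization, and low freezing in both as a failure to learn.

Add a test with the light back on, because low freezing in both chambers would not establish a failure to learn. Silencing these cells during shocks leaves mice with a fear association that appears when the cells are silenced again. Your tests never recreate that condition. Labs differ in their results, so measure the effect in your own animals.

1. Include fluorophore-only mice and opsin mice shocked without light. Before conditioning, give everyone 3 minutes with the laser off and 3 with it on, to see whether light alone causes freezing.
2. About 24 hours after training, test each mouse in the shock chamber and a clearly novel one, counterbalancing the order. Give the similar chamber its own laser-off session.
3. Keep the training fibers, wavelength and power, such as 10 mW at the tip. Run 5 minutes off, 3 on and 2 off.
4. Take ordinary recall from the first 3 minutes in the shock chamber, and use the matching window in the similar chamber for discrimination. Dentate silencing may leave recall intact.
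5. Compare freezing under light with the 2 minutes just before it, since earlier freezing could hide a small rise. Confirm that it falls afterward.

In the novel chamber, expect roughly 15% freezing, or half that on some rigs, against under 5% in fluorophore controls. The shock chamber can also reveal the effect, but natural recall can mask it there, and silencing can disrupt recall.

If light reversibly raises freezing in either chamber, and only in opsin mice trained with light, report a stored fear association without claiming that it includes the context. If recall is low and neither chamber shows a rise, confirm that silencing worked and controls learned, then describe the result as consistent with impaired formation or consolidation.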